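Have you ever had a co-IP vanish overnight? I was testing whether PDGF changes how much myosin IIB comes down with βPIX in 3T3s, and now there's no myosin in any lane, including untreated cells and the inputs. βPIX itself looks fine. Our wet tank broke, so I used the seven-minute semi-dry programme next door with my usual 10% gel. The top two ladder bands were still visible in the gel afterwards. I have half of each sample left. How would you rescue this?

Your myosin most likely stayed in the gel. The heavy chain is about 230 kDa, and seven minutes of semi-dry transfer from a 10% gel is often too little for it, while the much smaller βPIX gets across. The retained ladder bands and blank inputs both fit, so the co-IP itself may be fine.

Before using the remaining samples, Coomassie stain the old gel if you still have it. Plenty of protein left at the top of the input lanes would support this. Then test the new transfer conditions on ordinary 3T3 lysate, keeping your samples frozen until you see a clear myosin band.

I'd use a 6% or 4 to 15% gradient gel and borrow a wet tank. Transfer to 0.45 µm PVDF overnight at 30 V in the cold room, in Tris-glycine with 10% methanol and 0.05% SDS. Less methanol and a little SDS help large proteins leave the gel. If you can only use the semi-dry, use the same gel with the high molecular weight programme, extending it to 10 to 15 minutes if the system allows. Either way, check that the top markers have transferred and Ponceau stain before blocking.

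If large proteins transfer well but the test lysate is still blank, suspect the antibodies. Make a fresh myosin primary dilution and check the secondary, especially if it differs from the one for βPIX.

For the real run, warm the samples to redissolve the SDS and load all the remaining IP material, with inputs and any IgG control alongside. Cut the membrane at around 130 to 150 kDa, probing the top for myosin and the bottom for βPIX, so you can normalise myosin to the βPIX recovered in each lane.

If the old gel is still wet and unfixed, try transferring it again overnight onto a fresh membrane before staining it. That could give you a free preview, though I wouldn't quantify it.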